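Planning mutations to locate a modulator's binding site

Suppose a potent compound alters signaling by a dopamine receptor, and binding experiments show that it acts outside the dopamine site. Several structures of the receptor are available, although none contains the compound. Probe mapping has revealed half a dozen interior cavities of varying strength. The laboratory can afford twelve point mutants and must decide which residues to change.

The mutants can locate the site only if the right cavity survives selection. Requiring 16 FTMap clusters, as for soluble proteins, may exclude it, because GPCR modulators can bind tightly at hot spots half that size. Instead, map each structure's seven-helix domain with FTMap and FTSite, and take cavities that either ranks among its best three in any structure. Pool adjacent hot spots within a cavity and rerank before excluding it. Set aside orthosteric and lipid sites, then distribute mutations among residues lining the remaining candidates. Membrane-facing sites can escape this search.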